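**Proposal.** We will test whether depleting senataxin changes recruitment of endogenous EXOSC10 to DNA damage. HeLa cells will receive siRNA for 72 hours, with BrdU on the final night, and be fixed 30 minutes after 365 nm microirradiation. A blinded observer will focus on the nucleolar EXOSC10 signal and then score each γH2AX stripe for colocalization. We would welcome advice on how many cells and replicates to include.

**Review.** Sample size depends on how reliably a positive can be recognized, and here the observer must recognize one next to much brighter structures containing the same protein. When most of a protein is held in one place, its arrival elsewhere tends to be undercounted, because that place dominates the view and probably restricts the free pool. Replication does not remove an error that always runs in one direction.

Nucleolar EXOSC10 will thus make even the control look poorly recruiting. With little room for a further fall, a real effect of depletion could be reported as no difference.

I recommend releasing EXOSC10 into the nucleoplasm with 40 nM actinomycin D, added one hour before irradiation to both control and depleted cells. State the concentration explicitly in the proposal. It preferentially inhibits RNA polymerase I, whereas a dose high enough to inhibit polymerase II would impair recruitment in both arms. Stagger additions to equalize exposure, confirm in unirradiated cells that both arms show equivalent release, and check γH2AX with the drug alone.

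With that in place, score 20–30 cells per preparation in three independent experiments. Report the percentage of γH2AX stripes containing EXOSC10, and specify that it was measured after nucleolar release.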